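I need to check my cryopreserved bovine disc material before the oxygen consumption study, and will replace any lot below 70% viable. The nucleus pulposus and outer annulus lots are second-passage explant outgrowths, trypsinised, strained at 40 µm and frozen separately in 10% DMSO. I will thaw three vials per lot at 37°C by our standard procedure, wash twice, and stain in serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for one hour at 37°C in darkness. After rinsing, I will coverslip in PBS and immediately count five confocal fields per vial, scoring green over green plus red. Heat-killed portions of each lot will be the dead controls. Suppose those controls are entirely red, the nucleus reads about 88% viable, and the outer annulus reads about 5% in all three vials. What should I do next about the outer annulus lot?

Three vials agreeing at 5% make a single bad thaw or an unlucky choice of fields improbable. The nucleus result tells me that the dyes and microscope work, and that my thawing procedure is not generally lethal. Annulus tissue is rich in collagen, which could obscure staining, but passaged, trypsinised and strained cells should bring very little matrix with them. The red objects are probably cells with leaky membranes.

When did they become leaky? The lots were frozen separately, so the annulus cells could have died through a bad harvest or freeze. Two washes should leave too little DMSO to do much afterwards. That leaves the staining and mounting, so could either account for a gap this large? To bring a lot from 70% down to 5%, they would have to kill about 93% of its living cells. An hour in DMEM with these dyes is ordinary handling for cultured cells, I am counting immediately, and the nucleus cells came through identical treatment at 88%. A modest difference in tolerance between the two cell types would come nowhere near explaining the result.

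Nor is there a reason for living annulus cells to go unseen. After outgrowth, two passages and a 40 µm strainer, they are as directly exposed to calcein as the nucleus cells that turned green. The entirely red heat-killed portions also show that dead cells from each lot are scored correctly.

I therefore accept that this lot is mostly dead on thawing. The counts cannot tell me whether harvest, freezing or storage was responsible, so I will look over its records to avoid repeating a mistake. Whichever step failed, 5% is far below my 70% cutoff, and I will replace the outer annulus lot before starting the oxygen consumption study.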